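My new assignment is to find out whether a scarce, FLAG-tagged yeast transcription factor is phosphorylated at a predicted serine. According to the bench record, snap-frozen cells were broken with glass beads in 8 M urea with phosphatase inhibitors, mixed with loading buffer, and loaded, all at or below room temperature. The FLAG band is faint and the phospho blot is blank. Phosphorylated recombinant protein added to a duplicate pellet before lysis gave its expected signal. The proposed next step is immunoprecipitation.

I would hesitate to enrich if these cells had been heated in SDS. That treatment can occasionally eliminate a phospho signal while leaving the protein visible, and I would then want an unheated bead extract for comparison. But these samples already are unheated bead extracts, and the added protein came through lysis with its signal intact. There is no hot extraction to investigate. The faint FLAG band points toward too little target in the lane, so immunoprecipitation makes sense.

1. I will grow larger cultures of the tagged strain, an untagged control, and the tagged serine-to-alanine mutant, provided it is viable. I will harvest them cold and freeze them immediately.
2. I will keep the existing lysis procedure and save a little of each cleared extract as input.
3. Concentrated urea would disable the capture antibody, so I will dilute it to a level the resin tolerates, using cold buffer with protease and phosphatase inhibitors.
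4. I will bind the extracts to anti-FLAG resin at 4°C, wash, and elute in a small volume with FLAG peptide.
5. I will prepare gel samples as before and run input, unbound material, and eluate alongside phosphorylated and excess unphosphorylated recombinant protein. Then I will probe for both FLAG and the phosphoserine.

The FLAG blot comes first when I read the results, because it tells me whether I actually concentrated the factor. A phospho band of the right size will be convincing if it is missing from the untagged strain, the alanine mutant, and the unphosphorylated standard. Phosphatase treatment, after washing away inhibitors, would give further support.

If a strong FLAG band still has no phospho counterpart, I will report that phosphorylation was undetected under these growth conditions and consider conditions that activate the factor. I can start the cultures today.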